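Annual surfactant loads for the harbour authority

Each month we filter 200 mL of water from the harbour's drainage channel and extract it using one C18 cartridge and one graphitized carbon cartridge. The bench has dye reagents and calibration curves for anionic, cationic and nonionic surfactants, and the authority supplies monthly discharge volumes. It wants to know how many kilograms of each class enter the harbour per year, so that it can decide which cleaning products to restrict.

1. Load C18 first, then pass the collected flow-through over carbon. C18 mainly recovers anionics, carbon mainly recovers cationics, and both recover nonionics.
2. Elute each with 8 mL of acetonitrile into its own vial. **Never combine the eluates.** Anionics can hide most or all of the cationic signal, and cationics inflate cobalt thiocyanate readings of nonionics, so mixing could get the wrong products restricted.
3. Dry under nitrogen and redissolve each in about 4 mL of ultrapure water, recording the volumes V₁ and V₂.
4. Run all three assays on both extracts, with blanks for each cartridge, because separation is incomplete.
5. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards.
6. Only now add the results for each class as (C₁V₁ + C₂V₂)/V_sample. Multiply by monthly discharge and sum over the year.
7. Spike a replicate of each extract with cationic standard to reveal remaining masking. Published recoveries rest on few compounds, so measure your own with a mixed standard in salt water, and label cationic loads as likely underestimates.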